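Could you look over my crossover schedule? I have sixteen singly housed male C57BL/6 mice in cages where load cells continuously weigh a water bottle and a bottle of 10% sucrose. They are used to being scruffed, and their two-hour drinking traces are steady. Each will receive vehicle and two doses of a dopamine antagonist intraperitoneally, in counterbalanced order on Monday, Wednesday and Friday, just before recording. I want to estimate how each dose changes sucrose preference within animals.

Put about two weeks of daily vehicle injections ahead of the crossover. Even in mice used to scruffing, an unfamiliar injection can increase water drinking while sucrose drinking holds steady. Because preference is 100 × sucrose / (sucrose + water), the score then drops without any drug. This response can persist when injections come every other day, and counterbalancing only spreads it among your doses.

Start by exporting each bottle's intake separately for three or four uninjected sessions, subtracting the losses recorded in an empty cage. Then inject vehicle immediately before recording every day, weekends included. Begin the crossover when water intake and preference have stayed within their uninjected ranges for three injected sessions running. That threshold is a working rule that has not been validated, so watch your own water traces and continue longer if they remain high.

Keep giving vehicle before sessions on Tuesday and Thursday, and retain the vehicle condition on every dosing day. Use the last habituation sessions as baseline. Finally, inspect both channels at each dose, since extra water alone does not establish reduced reward.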